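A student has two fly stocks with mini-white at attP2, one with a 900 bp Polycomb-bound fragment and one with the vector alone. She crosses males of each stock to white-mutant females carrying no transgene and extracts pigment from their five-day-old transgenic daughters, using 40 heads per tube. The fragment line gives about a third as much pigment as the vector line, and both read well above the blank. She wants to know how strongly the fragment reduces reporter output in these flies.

Start with what produces each reading. Let B be the pigment from one reporter copy at this site, and let the fragment reduce it by a factor R. After blank subtraction, the vector line gives C = B and the fragment line gives T = B/R.

Further terms would enter if homozygotes were being compared with heterozygotes. A second copy multiplies the vector's pigment by a site-dependent factor that can greatly exceed two. That factor must then be measured, because setting it to two can conceal pairing-sensitive silencing.

Here, however, the mothers carried no transgene. Every measured fly has a single copy, so no homozygous gain enters either reading, and the ordinary fold comparison is correct:

C/T = B/(B/R) = R.

Since T is about C/3, R is about 3. She should divide the mean vector reading by the mean fragment reading, propagate the uncertainty of both, and report roughly threefold repression of eye pigment in heterozygotes at attP2. Her question requires no additional genotypes.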